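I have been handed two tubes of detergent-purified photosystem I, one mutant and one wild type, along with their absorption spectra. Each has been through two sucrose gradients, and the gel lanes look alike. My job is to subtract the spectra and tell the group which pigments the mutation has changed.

Matching lanes only tell me about protein. Either tube could still hold more loosely attached carotenoid, which I would misread as a mutation effect at 350–520 nm.

I need a second purification stage for comparison. I'll run both on fresh, mild gradients together, take the same oligomer and remeasure. After scaling each spectrum's 550–750 nm area to its chlorophyll count, I'll overlay the earlier and later differences. A carotenoid signal that goes away while the red difference stays is carryover. Only features that keep their shape and size go on my candidate list.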